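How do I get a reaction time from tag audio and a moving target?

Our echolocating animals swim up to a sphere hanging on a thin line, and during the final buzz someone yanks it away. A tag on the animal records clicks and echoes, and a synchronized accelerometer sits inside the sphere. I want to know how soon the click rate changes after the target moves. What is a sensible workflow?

Best answer: Get the stimulus time from the echoes, and use the accelerometer for pull strength.

The first acceleration spike is tempting, but a slack line begins by tightening and turning the sphere until the tie point faces the pull. The sensor registers this while the echo barely changes. That stage can last about 100 ms, as long as the reaction itself, so counting it could double your answer.

1. Bandpass the audio (100–250 kHz for porpoises), take the Hilbert envelope, and cut a segment after every click.
2. Make an echogram by plotting each segment in decibels as a column at its click time, one inter-click interval (ICI) wide. Range is sound speed × echo delay / 2.
3. Keep trials where the target outruns the animal and its trace forms a sharp V. Drop gradual or hidden turns. Brisk pulls help.
4. Mark the apex, where range stops falling and starts rising, as time zero. Picking by hand can be good to about 10 ms.
5. For strength, remove gravity and calculate root-mean-square acceleration over the 500 ms after the first transient. Harder pulls tend to bring large responses sooner, so your result applies to fast escapes.
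6. Find the proportion of ICI changes that are positive in 50 ms bins within 500 ms of zero.
7. Estimate chance from 1,000 random trial pairings, applying one trial's delay from buzz start to zero to the other's buzz. Latency is the first bin after zero that exceeds chance.

Don't simply subtract 100 ms. That the animal misses the early motion is an inference, so measure your own lead and check that echo strength and slope hold steady through it, especially with thick lines or asymmetric targets.

The apex also trails the first translation and can understate latency. If turns are rounded or responses appear at or before zero, report latency from the first slope change too.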